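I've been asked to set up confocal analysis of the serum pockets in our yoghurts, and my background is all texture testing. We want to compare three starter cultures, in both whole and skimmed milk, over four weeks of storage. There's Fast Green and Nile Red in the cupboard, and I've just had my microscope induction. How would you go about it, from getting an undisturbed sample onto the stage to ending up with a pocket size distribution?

I'd ferment the yoghurt directly in coverslip-bottomed chambers, image the protein, and size the gaps by local thickness in Fiji. This avoids cutting, which creates false pockets. Start with a pilot of one culture in both milks.

- Stain the milk before inoculating. Per mL, try 10 µL of 0.1% aqueous Fast Green for protein and 5 µL of 0.1% Nile Red in acetone for fat. Treat both milks alike, and check acidification against an undyed control.
- Fill chambers 3 to 5 mm deep, seal, and ferment to pH 4.6, followed in a parallel tube. Store dark at 4 °C, with separate chambers for days 1, 7, 14, 21 and 28. Make three independent batches.
- Use an inverted confocal with a 40x or 63x water objective. Scan sequentially, exciting Fast Green at 633 nm (collect 650 to 720) and Nile Red at 488 nm (collect 550 to 620).
- Start with a 1 Airy unit pinhole, 1024 by 1024 pixels at about 0.2 µm each, and no saturation. Take five random fields per chamber, about 15 µm above the glass to reduce wall effects, keeping time out of the fridge short and consistent.
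- In Fiji, apply a 1 pixel Gaussian blur and an Otsu threshold to each channel, checking against the originals. Combine the protein and fat masks, then invert to get serum. Otherwise, fat globules count as pockets and bias the milk comparison.
- Run Local Thickness on the serum, confirm the units are µm, and take the histogram, excluding background. This is your area-weighted 2D size distribution.

Report the median, 90th percentile and serum area fraction, using batches as your replicates. Measure syneresis and firmness alongside, since large pockets often accompany wheying off.

For stirred or factory-made yoghurt, or if the dyes fade in storage, place a gently taken sample on a coverslip with dye, leave it cold for 20 minutes, and support any cover with a spacer.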